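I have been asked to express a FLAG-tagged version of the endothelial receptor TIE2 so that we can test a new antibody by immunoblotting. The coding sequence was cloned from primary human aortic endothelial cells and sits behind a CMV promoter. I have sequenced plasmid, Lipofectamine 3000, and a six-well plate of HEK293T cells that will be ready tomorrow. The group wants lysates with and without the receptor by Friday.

Most people would start with the manufacturer's standard lipofection and harvest two days later. Is there any reason for me to do otherwise?

There would be if I were transfecting primary endothelial or vascular smooth muscle cells. In those, plasmid in the cytosol appears to trigger cGAS–STING and TBK1/IKKε, and the interferon response holds expression down. For endothelial cells I would use only 2.5 µg DNA per million cells, keep 5 µM MRT67307 present for the first 24 hours, and wash it out a day before harvest.

But only my coding sequence comes from endothelium. The cells receiving it are HEK293T, which lack a working cGAS–STING response and express plasmids readily. The inhibitor would have no such response to relieve and would only add another disturbance.

So I will follow the usual six-well recipe, with 2.5 µg plasmid per well and a matching empty-vector well. I will lyse at about 48 hours and probe duplicate blots with anti-FLAG and the new antibody, looking for the same band on both.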